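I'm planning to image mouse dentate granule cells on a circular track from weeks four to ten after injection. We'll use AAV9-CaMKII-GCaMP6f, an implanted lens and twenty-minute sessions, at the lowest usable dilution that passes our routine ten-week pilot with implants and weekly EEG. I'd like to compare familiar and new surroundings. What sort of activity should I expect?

Keeping a foreign sensor in working neurons for weeks raises the question of whether it changes them. Measuring reagents can do that: bafilomycin, used to gauge cellular recycling, also boosts a signal that starts the process.

In granule cells, the known trouble comes from high levels of slow indicators. GCaMP6s and jGCaMP8s can trigger generalized seizures, generally six to eight weeks after injection, which is why safety takes priority over sensitivity here.

You, however, are using GCaMP6f, which very rarely does so, at a dose checked over your whole recording period. That is already the recommended arrangement. Expect sparse activity, with most cells quiet in any one session and some small events going undetected. Run the comparison as designed, and interpret it in the ordinary way.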